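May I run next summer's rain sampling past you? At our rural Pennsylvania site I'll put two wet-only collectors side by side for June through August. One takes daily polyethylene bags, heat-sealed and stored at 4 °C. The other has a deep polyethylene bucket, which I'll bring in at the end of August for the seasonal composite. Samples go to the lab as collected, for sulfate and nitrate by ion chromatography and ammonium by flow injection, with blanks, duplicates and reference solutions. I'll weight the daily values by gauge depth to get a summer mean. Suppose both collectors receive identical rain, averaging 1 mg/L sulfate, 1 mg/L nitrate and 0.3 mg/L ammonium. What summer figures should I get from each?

A wet-only lid keeps out dry deposition and limits evaporation, but it doesn't preserve the sample. Rain brings microbes with it. Your bags go promptly into the cold, whereas the bucket sits at summer temperatures for up to three months without a biocide. That's ample time for microbes to assimilate or nitrify much of 0.3 mg/L ammonium, which is only about 17 µM. Their sulfur demand is far smaller. Laboratory blanks and reference solutions won't reveal any of this.

So the bags, analysed reasonably promptly, should give close to 1 mg/L sulfate, 1 mg/L nitrate and 0.3 mg/L ammonium. The bucket should give about 1 mg/L sulfate if the lid seals well, but I'd expect ammonium well below 0.3, possibly near zero. Its nitrate could fall through uptake or rise through nitrification, at most to roughly 2 mg/L from that ammonium.

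I'd precharge the bucket with a preservative such as thymol, after checking assay compatibility, or empty it after each rain into a frozen composite.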